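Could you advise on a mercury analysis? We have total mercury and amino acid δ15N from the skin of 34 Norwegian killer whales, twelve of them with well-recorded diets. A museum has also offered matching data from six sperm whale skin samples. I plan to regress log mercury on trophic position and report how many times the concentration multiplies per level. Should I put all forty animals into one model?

Keep the sperm whales out, and settle the trophic axis first, because your slope depends on it. The conventional glutamic acid–phenylalanine calculation places killer whales far too low and compresses their trophic steps, which can exaggerate magnification per level.

1. After removing unreliable small peaks, compute TP = 1 + (Pro − Phe − 3.1)/4.5 from proline and phenylalanine.
2. Compare your twelve reference whales with one plus the diet-weighted average TP of their prey. The equation is credible for this population's skin, but has performed unevenly in other hands. A bad mismatch means you should not report a per-level factor.
3. Fit only the killer whale skin. The equation can reverse the order of species, so pooling could create or hide a trend.
4. Refit with 5.5 replacing 4.5 for everyone. That value was tuned retrospectively to fish-eaters, so it only illustrates sensitivity. Report your factor as approximate.
5. To examine occasional seal-eating, skip threonine, which is undependable in skin. Cluster untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser by Euclidean distance and complete linkage, identify the groups from reference whales, and compare their mercury.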